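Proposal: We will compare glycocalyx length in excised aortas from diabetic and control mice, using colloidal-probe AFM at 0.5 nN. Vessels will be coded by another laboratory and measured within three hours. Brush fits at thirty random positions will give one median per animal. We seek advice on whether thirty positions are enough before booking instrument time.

Review: Operator bias would be the usual objection, but the coding answers it. My concern is that every position is assumed to have the same architecture. Where that is false, the fitted values soak up the mismatch. In neutron reflection, forcing one structure on isotopic versions of a film can distort the fit when one shows no underlying patches, possibly because deuterium alters assembly.

Excised aorta likewise lacks a detectable brush in places. The model gives those sites a false short length and a high modulus, so lost coverage would pass for thinning, however many positions fed the median.

Book time for hundreds of curves, in random grids at 3 µm spacing, so that they can be classified first. Separate them with a two-component Gaussian mixture on log deep modulus and log length, and confirm that the classes form patches. Give each animal two outcomes: the fraction of sites in the long, soft, covered class, and the length within that class only.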